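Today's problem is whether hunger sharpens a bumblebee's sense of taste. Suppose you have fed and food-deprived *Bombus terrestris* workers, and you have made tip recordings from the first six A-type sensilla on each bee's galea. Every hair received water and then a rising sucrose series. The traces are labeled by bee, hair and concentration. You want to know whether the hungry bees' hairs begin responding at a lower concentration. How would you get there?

Start by setting half the traces aside. In every bee, keep only hairs 1–3, counted from the tip. Hairs 4–6 fire more to plain water, and those spikes cannot be sorted from the main sugar neuron's. A change in water firing could masquerade as sharper taste.

Why not subtract the blank? Because even nonstimulating sugars silence water firing above roughly 10 mM. If sucrose does too, you subtract spikes that are no longer there, and the threshold can rise. An additive position term fails likewise, since it assumes a constant background.

For your three hairs, count spikes from 0.1 to 1.1 seconds after contact, dropping the extra spike in doublets under 2.5 ms. Within each group, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor. Report the lowest step exceeding water after multiplicity correction, plus the step below. Then test the group-by-concentration interaction in a joint model before claiming any difference.

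Evidence for the positional pattern is limited, so check it in your water traces before opening the sucrose files.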